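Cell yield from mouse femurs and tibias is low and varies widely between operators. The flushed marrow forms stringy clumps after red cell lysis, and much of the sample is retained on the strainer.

The strings are most likely DNA from damaged cells, trapping live cells that then stay on the strainer. Overlong red cell lysis is the likeliest cause and would explain the operator variation.

For GM-CSF or M-CSF cultures, simply skip lysis. Otherwise, loosen the pellet, add 1 ml of ACK buffer per mouse for a timed minute, then immediately dilute with at least 10 ml of cold medium containing serum. Spin at 300 g for five minutes.

Rough or slow handling is the next suspect. Keep bones moist and on ice, flush with PBS containing 2% FBS and 2 mM EDTA, disperse gently, and pass through a wetted 70 µm strainer before lysis. To rescue clumped samples, give them 50 to 100 µg/ml DNase I for 10 to 15 minutes at room temperature, in EDTA-free medium containing calcium and magnesium.

Incomplete flushing also costs cells, so trim the ends minimally and flush until the bones look white. If operators still differ, switch to spinning opened bones for 15 seconds at 10,000 g in a pierced 0.5 ml tube nested inside a 1.5 ml tube.

To locate the loss, have everyone process equal portions of one pooled suspension, counting live nucleated cells before and after lysis. Both femurs and tibias from an adult should yield roughly 30 to 60 million.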